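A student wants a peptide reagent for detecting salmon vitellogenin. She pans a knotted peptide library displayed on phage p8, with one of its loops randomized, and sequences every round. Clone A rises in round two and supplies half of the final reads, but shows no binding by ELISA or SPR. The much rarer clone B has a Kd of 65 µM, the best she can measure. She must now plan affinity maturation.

**Which clones should become parents?**

Both should. Multivalent panning can enrich binding below either assay's detection limit, and A might ultimately improve most.

**How can she check A, which could merely grow quickly?**

She should compete its phage against peptide B, where inhibition suggests overlapping sites. She should also mutate each non-cysteine position individually with NNK, pan twice with and without vitellogenin, and sequence for target-dependent preferences.

**What should she build first?**

She should randomize each untouched loop separately on p8, preserving the selected loop. Monovalent p3 could lose weak binders, so it comes after improvement.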